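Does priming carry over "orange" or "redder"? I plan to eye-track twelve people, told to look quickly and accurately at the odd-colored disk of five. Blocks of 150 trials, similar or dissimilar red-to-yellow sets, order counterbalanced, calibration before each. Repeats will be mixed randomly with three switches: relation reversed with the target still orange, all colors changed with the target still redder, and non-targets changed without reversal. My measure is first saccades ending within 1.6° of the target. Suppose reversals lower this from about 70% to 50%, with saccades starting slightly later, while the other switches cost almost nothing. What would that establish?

If a conclusion in favour of "redder" turned out to be wrong, something other than the relation would have had to damage accuracy selectively on reversals. One candidate is that people launch their eyes sooner on those trials and trade accuracy for speed. A twenty-point loss would need an appreciable shift towards earlier saccades, yet yours start later. Performance is worse on both measures, and random mixing prevents people from preparing for a switch, so that explanation fails.

Another is that reversing the relation around an orange target requires changing the non-targets, which might itself disrupt search. Your other two switches also change the non-targets and cost almost nothing. The reversal may involve a larger color step, since it crosses the target, but step size would have to produce almost no cost for the smaller changes and then twenty points for the larger. That is unlikely, and your similar and dissimilar sets let you check whether cost follows distance or reversal.

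Finally, yellower targets might simply be harder to find than redder ones, so that reversals land on harder displays. To explain the result, that asymmetry would have to be large and unevenly represented among repeats and switches. Comparing each switch with repeats of the same current display removes it, and needs only an analysis choice.

The pattern would establish that, for these colors and this task, priming of the first saccade mainly carries over the target's relation to its surroundings, "redder" or "yellower". Keeping the target orange does not protect performance when the relation reverses, while changing its color costs little when the relation holds. Because this appears in first saccades, it concerns initial selection. It would not exclude a small contribution from absolute color or identify the neural code, but your answer would be "redder".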